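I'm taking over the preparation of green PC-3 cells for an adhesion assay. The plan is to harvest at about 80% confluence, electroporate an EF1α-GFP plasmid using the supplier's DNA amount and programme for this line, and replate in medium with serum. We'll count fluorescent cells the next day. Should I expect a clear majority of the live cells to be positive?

A standard load with no lighter one alongside it makes me pause, since heavy input can favour a rival outcome. Motor-driven actin filaments form fewer rotating rings when crowded, probably because crowding holds them in straight streams. PC-3 has its own version: a standard plasmid dose in lipid complexes gives fewer expressing cells than a tenth as much, probably because it stirs up defences against foreign DNA.

But that penalty concerns DNA delivered by lipid, and I'm electroporating. In this line, electroporation induces a weaker immune response and can reach about 90% positive. There is no lipid-to-DNA ratio to get wrong, either. The low lipofection dose has no bearing on what goes into my cuvette.

I expect a clear majority. I'll use the supplier's DNA amount and programme, replate, and count the next day as planned.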